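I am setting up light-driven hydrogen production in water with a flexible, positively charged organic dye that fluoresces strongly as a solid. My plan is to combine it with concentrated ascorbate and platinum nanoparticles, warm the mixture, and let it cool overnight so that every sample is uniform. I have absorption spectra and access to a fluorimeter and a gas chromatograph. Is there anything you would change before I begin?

Aggregate the dye deliberately by titrating sodium iodide into it in your actual ascorbate solution. Work where fluorescence quantum yield reaches its plateau, perhaps near 25 mM iodide, and confirm particles microscopically. Concentrated ascorbate alone can dissolve such dyes and leave them inactive, whereas charge-diffuse iodide helps build the aggregate and still allows platinum to evolve hydrogen.

Also drop the warming step. Particles formed quickly with salt can be about ten times more active than annealed ones. That estimate comes from one dye family, so check it with matched vials, including one without iodide.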